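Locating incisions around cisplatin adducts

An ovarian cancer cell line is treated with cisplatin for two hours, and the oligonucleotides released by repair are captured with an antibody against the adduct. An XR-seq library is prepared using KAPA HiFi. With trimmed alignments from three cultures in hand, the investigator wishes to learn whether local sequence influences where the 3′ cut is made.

Most reads come from properly ligated fragments. Others can arise without a 3′ adapter, when KAPA HiFi extends a primer bound to adapter-like bases within the insert. Trimming mistakes these for adapter, so the apparent incision shifts toward the adduct and the lost bases imitate nuclease specificity.

Therefore, group reads by length and extract three downstream reference bases in each read's orientation. Count matches to the adapter's first three bases. If these exceed chance, roughly 1–2%, especially in shorter groups, exclude all matching reads and background sites before analyzing incisions, whatever the read length.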